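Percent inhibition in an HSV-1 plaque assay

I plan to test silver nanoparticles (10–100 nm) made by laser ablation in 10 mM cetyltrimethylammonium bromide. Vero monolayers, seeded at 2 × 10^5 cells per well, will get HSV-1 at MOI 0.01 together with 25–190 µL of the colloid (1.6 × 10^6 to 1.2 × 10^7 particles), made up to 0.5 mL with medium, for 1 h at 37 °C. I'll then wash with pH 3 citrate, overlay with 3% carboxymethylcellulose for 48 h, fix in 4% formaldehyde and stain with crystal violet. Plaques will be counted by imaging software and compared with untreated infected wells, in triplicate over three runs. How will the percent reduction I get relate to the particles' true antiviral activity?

The colloid delivers its ablation liquid along with its silver. With no removal step, 25–190 µL of 10 mM cetyltrimethylammonium bromide (CTAB) in 0.5 mL gives 0.5–3.8 mM. This cationic detergent damages mammalian cells at roughly micromolar to tens of micromolar concentrations, and forms micelles at about 1 mM in water, lower in salt. An hour at these doses should disrupt both Vero membranes and the HSV-1 envelope. Serum binding is unlikely to close that gap.

The silver itself is a much less likely poison. Assuming 50 nm spheres, the top dose is roughly 8 ng per well, against about 700 µg of CTAB. So few particles can adsorb almost none of the detergent, and their concentration is far below the micrograms per millilitre usually needed to harm cells. Because silver and CTAB rise together, a dose response cannot separate them.

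The remaining steps compound the damage. The top dose replaces 38% of the medium with a nearly salt-free liquid, and the acid wash will strip injured cells. Carboxymethylcellulose cannot restore the sheet, formaldehyde fixes only what remains, and crystal violet needs surviving cells to outline plaques. The software may score a bare well as zero plaques, or count torn patches as plaques. Separately, MOI 0.01 means about 2,000 infectious units per well, probably too many to resolve in the untreated controls.

The percent reduction will therefore say essentially nothing about the particles' antiviral activity. The likeliest outcome is destroyed monolayers at every dose, read as near-complete inhibition or as unscorable wells. Make the particles in water or a compatible stabiliser, or remove the CTAB thoroughly, and measure the silver dose. Then compare against matched particle-free vehicle, confirm viability in uninfected wells taken through every step, and use about 50–100 plaque-forming units per well.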